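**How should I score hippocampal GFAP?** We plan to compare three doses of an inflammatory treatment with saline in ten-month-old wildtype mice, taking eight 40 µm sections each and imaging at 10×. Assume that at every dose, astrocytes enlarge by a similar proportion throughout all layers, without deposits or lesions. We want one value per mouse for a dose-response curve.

**Best answer:** One value will stand for many patches of tissue, so ask whether they agree. Pooling misleads when quiet parts water down a response, or contrary parts subtract from it.

In plaque-bearing mice, GFAP can gather in clusters while fading elsewhere, leaving total coverage below wildtype. Labs differ on this, so anyone using such mice should check size-filtered cluster coverage beside the total in each subregion.

That requires parts that behave differently, however, and your astrocytes change together, so their average represents them fairly. Use ordinary total coverage. Outline the hippocampus in matched sections, apply one fixed threshold, and divide each mouse's summed positive area by its summed outlined area.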